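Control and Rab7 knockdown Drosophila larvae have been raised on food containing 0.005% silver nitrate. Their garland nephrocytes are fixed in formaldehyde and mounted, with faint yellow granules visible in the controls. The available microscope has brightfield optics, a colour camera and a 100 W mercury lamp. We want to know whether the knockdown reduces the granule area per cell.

Start from what makes a granule measurable: it must transmit noticeably less light than its surroundings. Yellow deposits barely do, so measured area can fall below true area.

Their colour also depends on illumination. UV browns them permanently, probably by reducing silver compounds to metal. Thus:

Measured area = true area × fraction detected, where that fraction depends on UV dose.

Shielding the slides leaves the fraction low, and casual fluorescence viewing makes it vary. A fair comparison therefore requires an equal dose that completes the darkening.

1. Photograph a spare control after cumulative DAPI-cube exposures of 0, 5, 10, 20 and 40 seconds. Choose the time at which darkening stops. About 10 seconds has worked, but is not a proven optimum.
2. Locate each cluster in brightfield and give it that dose, keeping objective, attenuation and field diaphragm constant. Avoid overlapping exposures.
3. Take brightfield focus stacks with settings fixed on a developed control.

Identically exposed silver-free cells should lack brown granules. Nothing here establishes that darkness is proportional to silver content.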